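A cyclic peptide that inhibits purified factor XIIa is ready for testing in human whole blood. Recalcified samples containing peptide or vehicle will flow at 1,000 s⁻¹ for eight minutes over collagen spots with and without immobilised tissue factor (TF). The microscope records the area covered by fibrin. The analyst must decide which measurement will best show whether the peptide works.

Let B be vehicle coverage and f the fraction lost on blocking factor XIIa. The observable effect is Δ = vehicle − inhibited = fB. Collagen alone barely clots, so Δ stays small however large f is. TF raises B, and under this flow f need not fall to zero, so Δ can grow.

Therefore, make collagen/TF the primary surface, and report Δ(with TF) − Δ(without TF) per donor, with baselines. Evidence is sparse and laboratories differ, so confirm that corn trypsin inhibitor (40 µg/mL at collection) lowers fibrin there, adjusting TF if it does not.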